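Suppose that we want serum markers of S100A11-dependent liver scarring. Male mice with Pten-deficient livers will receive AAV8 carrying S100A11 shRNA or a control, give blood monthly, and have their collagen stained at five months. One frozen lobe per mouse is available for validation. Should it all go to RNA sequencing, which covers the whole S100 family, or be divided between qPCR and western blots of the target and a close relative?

The design holds one protein down for months and then credits it with everything that changes. Over such a period, a related protein can decline even though its transcript looks normal. An RNA survey, however broad, would pass that knockdown as specific, and the effects of two losses would be assigned to one.

Here the relative is S100A10. Silencing it alone reduces diet-induced fibrosis, so its loss could exaggerate the amount of scarring that seems to depend on S100A11. A marker chosen from these sera might be tracking the wrong protein.

Divide the lobe. Sustained S100A11 knockdown can partly deplete liver S100A10 protein without warning from qPCR or a short culture test. The evidence comes from one model, and laboratories report mixed consequences of S100A10 loss, so check in this cohort.

Use paralog-specific antibodies and RT-qPCR to measure both family members in the same livers, with seven or eight mice per group, and express the normalized values relative to control-vector animals. Less S100A10 protein with normal mRNA suggests post-transcriptional loss. If both fall, suspect cross-targeting or transcriptional regulation. In either case, add an S100A10-only knockdown group, and describe the markers as responding to the treatment until S100A10 has been restored.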